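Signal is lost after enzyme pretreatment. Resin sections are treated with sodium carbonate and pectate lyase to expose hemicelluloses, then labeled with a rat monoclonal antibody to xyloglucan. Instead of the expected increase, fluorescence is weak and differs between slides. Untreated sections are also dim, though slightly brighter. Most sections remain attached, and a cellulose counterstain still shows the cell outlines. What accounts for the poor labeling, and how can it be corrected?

The main fault is probably in the labeling steps, because the untreated sections are dim too. Pectin masking alone would not explain why both sets fail, and the retained sections and cellulose staining argue against wholesale loss of wall material.

Check the buffer and secondary antibody first. Some plant cell wall protocols, particularly those for mouse CCRC antibodies, use 0.5 M NaCl, which can make labeling by the rat LM and JIM antibodies faint and variable, probably by weakening their binding. If yours does, use 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl for the washes and secondary dilution, and preferably the block and primary too. If you already use ordinary PBS or TBS, salt is unlikely to be the cause. The secondary must be anti-rat, since anti-mouse may cross-react just enough to give a faint, variable signal. The other likely cause is overdiluted or deteriorated antibody. Block with 3% milk in buffer, apply fresh hybridoma supernatant at 1:10 for 90 minutes and secondary at 1:100 to 1:200 for an hour, with three 5-minute washes after each. Never let the sections dry.

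The small additional loss after pretreatment may be only slide variation. If it is real, residual alkali could be impairing binding, so rinse in several changes of buffer before blocking. Alternatively, the treatment may be extracting some xyloglucan, or a crude enzyme may contain glucanases. Use purified pectate lyase at about 10 µg/ml in 50 mM CAPS with 2 mM calcium chloride, pH 10, for 2 hours, after 1 to 2 hours in 0.1 M sodium carbonate.

To separate these causes, first label untreated sections under the old and revised conditions, with a no-primary control for each. Alongside them, probe about 1 µg of tamarind xyloglucan spotted on nitrocellulose, where a weak spot implicates the antibodies or buffer. Once labeling works, compare untreated, carbonate-only and fully treated sections on one adhesive slide. Loss of LM19 labeling relative to carbonate alone confirms that the lyase worked.

If the spot is strong but all sections remain dim, try primary overnight at 4°C, another xyloglucan antibody such as LM25, or wax or hand sections, which give better access than resin.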